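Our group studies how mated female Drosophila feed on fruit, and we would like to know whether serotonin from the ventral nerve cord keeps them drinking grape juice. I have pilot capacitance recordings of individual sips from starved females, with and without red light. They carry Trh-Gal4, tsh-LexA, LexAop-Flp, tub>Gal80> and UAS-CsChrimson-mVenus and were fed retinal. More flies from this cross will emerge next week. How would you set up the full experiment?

Set aside some of next week's females for dissection, because their anatomy determines what you can claim. Although this cross is meant to isolate the ventral nerve cord (VNC), it can leave a few lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) neurons labeled in the brain. By position, the SEL cells appear to be sugar-responsive ones, and grape juice is rich in sugar. A simple comparison of lit and unlit flies could therefore credit the cord with a brain effect.

1. Co-stain several females for mVenus and serotonin, and count labeled SEL and PLP cells. Treat both groups as activated unless the images exclude them. The available evidence is thin and concerns males eating sucrose, so check both anatomy and behavior in your females.

2. Run full Trh-Gal4 and brain-restricted Trh-Gal4 with tsh-Gal80 alongside your cross. The two restricted genotypes may share brain cells, so you cannot treat them as complementary halves.

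3. Test fed females and females starved for about 24 hours. Deliver two seconds of light upon food contact, since VNC serotonin also slows walking. Titrate the intensity, and include unlit siblings and illuminated genetic controls.

4. Analyze sip duration and inter-sip interval separately. For roughly normal data, calculate Cohen's d, the mean difference divided by the pooled standard deviation. Otherwise calculate Cliff's delta, P(test > control) − P(test < control).

5. Compare directions across genotypes and hunger states. Even opposite effects would not implicate the cord, because a few brain cells can act against the wider population.

6. Attribute any change to every labeled group, for example "VNC neurons together with a few SEL and PLP neurons."

7. Test location with a selective SEL driver, or remove the brain expression and repeat. Name the VNC alone only if the effect persists in flies whose brains are confirmed to be unlabeled.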